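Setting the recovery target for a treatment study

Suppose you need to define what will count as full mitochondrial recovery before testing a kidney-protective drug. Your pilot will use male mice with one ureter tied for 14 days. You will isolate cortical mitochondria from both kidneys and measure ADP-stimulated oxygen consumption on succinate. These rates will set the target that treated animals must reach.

Each pair of rates comes from a mouse in which both kidneys are affected. Expect the untied side to lose about half its ADP-stimulated succinate respiration.

1. Add sham-operated mice harvested on day 14, because comparing sides cancels their shared loss.
2. Analyze sham, contralateral and obstructed kidneys separately, because matching sides can both be impaired.
3. Repeat this for every endpoint, because some contralateral measures look normal despite the defect.
4. Set the target from the sham rate, because a contralateral target would count half-normal respiration as full recovery.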